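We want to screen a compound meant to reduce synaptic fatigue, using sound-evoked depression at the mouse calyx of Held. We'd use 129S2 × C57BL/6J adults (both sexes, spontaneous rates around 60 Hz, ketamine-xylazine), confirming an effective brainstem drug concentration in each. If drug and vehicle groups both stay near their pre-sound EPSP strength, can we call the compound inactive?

Best answer: Poor brain penetration would be everyone's first guess, but your concentration measurements cover it. Notice instead that you're adding a stimulus the system also generates, which makes even a powerful stimulus look feeble. In leaves, directing a methylating enzyme at methylation-dependent DNA can achieve nothing visible, probably because the plant got there first.

Your calyces are probably fatigued by their own firing before the sound begins. With almost no further depression in vehicle animals, the drug has nothing measurable to prevent, and you could discard a useful compound.

These hybrids depress very little, so screen in C57BL/6J aged 30–60 days, which fire about half as fast or less. Check hearing, and compare treatments separately below and above 20 Hz. Quiet vehicle cells should reach roughly 60% of baseline. Also confirm that the drug leaves firing rates alone, since faster spontaneous firing would mimic protection.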